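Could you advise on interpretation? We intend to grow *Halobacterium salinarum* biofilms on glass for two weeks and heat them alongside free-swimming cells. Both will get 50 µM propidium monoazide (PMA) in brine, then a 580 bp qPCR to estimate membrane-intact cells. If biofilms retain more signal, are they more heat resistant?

You'd be comparing samples that differ in how deeply their targets are buried, and reagents tend to miss more in the less accessible one. Retinal cells beneath residual eye jelly stain poorly, for instance, probably making crowded regions look sparse.

Your cells' protein S-layer apparently hinders PMA, and biofilm matrix may add to that. Dead cells would keep amplifying and imitate resistance, so that conclusion wouldn't follow.

Brine also weakens PMA, so use 2 M NaCl, 25 mM KCl and 15% sucrose, where live cells tolerate S-layer disaggregation. Give biofilms 20 mM EDTA for 10 minutes, then 100 µM PMA. Free cells need 5 mM and 50 µM. Keep the long amplicon, because strong suppression requires it as well as EDTA. Before comparing, check that each sample type shifts at least 10 cycles when killed and hardly at all alive.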